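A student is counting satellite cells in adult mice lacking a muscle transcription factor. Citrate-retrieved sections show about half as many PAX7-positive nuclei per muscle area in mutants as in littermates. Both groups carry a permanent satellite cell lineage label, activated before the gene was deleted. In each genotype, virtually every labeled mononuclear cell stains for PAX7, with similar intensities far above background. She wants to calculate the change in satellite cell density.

Let N be the true number of cells in a muscle area A, and let p be the fraction whose staining exceeds the threshold. The expected observed density is D = pN/A. Dividing mutant by control gives:

Observed density ratio = true density ratio × (p in mutants / p in controls).

The last factor causes trouble when a mutation lowers the marker in each cell. Surviving cells then drop below threshold, and the loss looks larger than it is, however well the littermates stain.

Here the lineage label identifies cells regardless of their present PAX7 level. Dim survivors would appear as labeled cells without PAX7 staining. Virtually all labeled cells stain strongly in both groups, so p is close to 1 in each, and the factor cancels.

The ordinary calculation therefore holds. She should keep the citrate protocol, apply one threshold, divide each animal's count by its sampled muscle area, and compare genotypes with animals as replicates. She can report that density is roughly halved, with a confidence interval.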